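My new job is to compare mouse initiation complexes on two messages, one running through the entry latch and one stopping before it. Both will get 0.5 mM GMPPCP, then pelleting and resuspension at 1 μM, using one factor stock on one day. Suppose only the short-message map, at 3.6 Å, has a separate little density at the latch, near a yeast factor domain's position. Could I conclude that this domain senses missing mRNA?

I can put aside batch variation, given the shared stock and day.

But removing a binding partner does two things: it changes the biological state, and it makes room for anything similar in the tube. An additive that moves in and stays will appear only in the sample with room for it, just as a specific response would.

So a sensing domain and stray GMPPCP predict the same pair of maps. The long message would exclude either, and adding equal nucleotide to both samples controls for nothing here. I could end up building a surveillance mechanism out of a reagent.

My first hypothesis should be GMPPCP retained from assembly, even after a nominal 500-fold dilution. That explanation isn't well established, so it needs testing too. I'll compare the density with a nucleotide in the map, and if they match, fit GMPPCP, checking for base stacking and basic residues around the phosphates. Other additives get the same half-map validation. I'll also request a short-message sample without GMPPCP, which, if it assembles, should lack any density due to the reagent. If the fit stands, I'll write "consistent with GMPPCP, probably from reconstitution at 0.5 mM", and propose no sensor.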